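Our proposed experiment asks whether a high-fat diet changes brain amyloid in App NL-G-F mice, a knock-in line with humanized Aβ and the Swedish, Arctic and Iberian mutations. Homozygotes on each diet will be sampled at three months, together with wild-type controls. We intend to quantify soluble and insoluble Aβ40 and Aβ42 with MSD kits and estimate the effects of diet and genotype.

A hasty analysis could report Aβ as undetectable after rejecting the better kit on paper, or mistake unequal peptide detection for a genotype effect. The Arctic mutation falls in the 4G8 epitope, which invites an automatic choice of 6E10. Yet in four-month-old homozygous App SAA brain, which also contains Arctic Aβ, the V-PLEX 4G8 kit is the more sensitive of the two. That ranking is unproven for our line and age, so we will take 4G8 as our starting point and verify it.

1. We will prepare homogenates in Tris-buffered saline with protease inhibitors and collect the soluble fraction by centrifugation (100,000 g, one hour, 4°C).
2. We will rehomogenize the pellets in 5 M guanidine, 50 mM Tris, pH 8.0, incubate them for three hours at room temperature, and clarify the extracts (20,800 g, 20 minutes, 4°C).
3. We will begin with undiluted soluble material and a 1:20 dilution of guanidine extract in Diluent 35, diluting further if signals exceed the standard curve.
4. Before committing the cohort, we will run serial dilutions of one knock-in pool on the 4G8 kit, with the 6E10 kit as a check. We will switch for the diet comparison only if 6E10 clearly stays above background at greater dilution. Comparisons with wild type will remain on 4G8, which recognizes mouse Aβ.
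5. We will add equal quantities of synthetic Arctic or mouse Aβ40 and Aβ42 to pooled extract and calculate the proportion recovered after subtracting the endogenous signal. If the proportions differ, genotype-matched calibrators will be the first correction attempted. Absolute genotype contrasts will wait for this step.
6. We will estimate diet effects within each genotype, presenting both concentrations and Aβ42/Aβ40, which is unaffected by any detection factor the two peptides share.

The main order will be for 4G8 plates.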